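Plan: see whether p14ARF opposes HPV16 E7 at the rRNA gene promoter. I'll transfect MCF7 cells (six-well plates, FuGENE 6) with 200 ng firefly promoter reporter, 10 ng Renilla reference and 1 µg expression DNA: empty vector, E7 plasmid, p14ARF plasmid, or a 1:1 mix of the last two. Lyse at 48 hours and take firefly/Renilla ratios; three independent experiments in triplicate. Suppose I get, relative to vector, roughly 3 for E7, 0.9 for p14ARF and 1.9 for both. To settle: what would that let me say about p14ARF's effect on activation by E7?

With expression DNA fixed at 1 µg, the mixed wells get only 0.5 µg of E7 plasmid, half the dose in the E7 wells. Could that alone explain the drop? If activation is roughly proportional to dose, halving E7 takes 3 down to about 2, essentially the 1.9 observed. E7 might be saturating, but nothing here shows that, and p14ARF could also alter its expression.

I should compare 0.5 µg E7 plus 0.5 µg empty vector against 0.5 µg E7 plus 0.5 µg p14ARF, include matching p14ARF-only wells, and blot for E7. As planned, the result would not show that p14ARF opposes E7, because the lower E7 dose could explain it all.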